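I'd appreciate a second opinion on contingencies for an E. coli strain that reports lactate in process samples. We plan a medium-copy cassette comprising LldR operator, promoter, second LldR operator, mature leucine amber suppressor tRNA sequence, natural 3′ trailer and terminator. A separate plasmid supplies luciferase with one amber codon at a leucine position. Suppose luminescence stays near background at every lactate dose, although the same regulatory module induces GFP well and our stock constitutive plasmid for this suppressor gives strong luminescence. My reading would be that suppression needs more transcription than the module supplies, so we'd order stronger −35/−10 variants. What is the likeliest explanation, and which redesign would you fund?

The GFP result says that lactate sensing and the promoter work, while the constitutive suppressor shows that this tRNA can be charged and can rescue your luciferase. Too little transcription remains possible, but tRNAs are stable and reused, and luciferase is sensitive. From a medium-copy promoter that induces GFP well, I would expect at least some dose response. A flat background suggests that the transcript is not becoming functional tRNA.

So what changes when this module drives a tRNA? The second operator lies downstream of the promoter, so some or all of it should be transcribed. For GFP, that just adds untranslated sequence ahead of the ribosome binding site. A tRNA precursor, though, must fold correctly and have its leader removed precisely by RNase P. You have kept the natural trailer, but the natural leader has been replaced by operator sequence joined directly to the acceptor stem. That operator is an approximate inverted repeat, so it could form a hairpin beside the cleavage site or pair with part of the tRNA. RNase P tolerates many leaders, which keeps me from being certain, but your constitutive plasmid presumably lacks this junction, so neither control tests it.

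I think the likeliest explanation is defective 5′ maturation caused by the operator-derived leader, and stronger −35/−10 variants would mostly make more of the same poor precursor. You could pay for a whole promoter series, find every member dark, and wrongly decide that suppression cannot report lactate.

Which redesign removes the suspect step? Restoring the natural leader would leave the operator on the same RNA and still trust the host to cut it away. That is untested, and another dark result would teach you little. It is safer to have the transcript make the correct end itself, which a self-cleaving hammerhead ribozyme can do with extra sequence upstream. Experimental evidence, though limited, adds what the layout alone can't tell you: an operator extension can silence a suppressor completely despite host RNase P, and a hammerhead can rescue it.

I would fund one cassette with the present promoter and both operators, followed by the hammerhead, mature tRNA, natural trailer and terminator. Join ribozyme and tRNA with no intervening bases, and design the ribozyme's 5′ arm to pair with the first several bases of the tRNA. The cut then falls immediately before the tRNA's first nucleotide, and the operator leaves with the ribozyme.

Run it across your lactate doses beside the original cassette, with the constitutive suppressor as the positive control. A dose response from the unchanged promoter would show that transcription had been sufficient all along.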